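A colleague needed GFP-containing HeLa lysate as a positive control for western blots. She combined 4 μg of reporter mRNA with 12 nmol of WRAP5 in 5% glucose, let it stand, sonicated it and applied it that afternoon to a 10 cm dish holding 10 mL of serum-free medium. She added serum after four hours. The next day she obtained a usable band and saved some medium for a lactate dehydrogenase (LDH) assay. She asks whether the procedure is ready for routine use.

The procedure is sound, including the same-day preparation. The point to examine with freshly made WRAP5 particles is the exposure. At about 2 μg of mRNA per 2 mL well, they can make HeLa membranes leak. When such a dose is unavoidable, holding the assembled particles at 4 °C for about a month can make them gentler while retaining good expression.

Her 4 μg sounds high, but it went into 10 mL, giving 0.4 μg per mL. That is below the 0.5 μg per mL that these cells tolerate fresh. The dish also has about six times the area of a well in a six-well plate, so the dose per area is low too. Her 3 nmol of peptide per microgram gives the usual charge ratio of 5. A month of storage would therefore have no toxicity to remove.

She should finish the LDH assay as usual, with matched controls, calculating percent toxicity as 100 × (treated − untreated) ÷ (fully lysed − untreated). She can go on making particles whenever she needs lysate.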